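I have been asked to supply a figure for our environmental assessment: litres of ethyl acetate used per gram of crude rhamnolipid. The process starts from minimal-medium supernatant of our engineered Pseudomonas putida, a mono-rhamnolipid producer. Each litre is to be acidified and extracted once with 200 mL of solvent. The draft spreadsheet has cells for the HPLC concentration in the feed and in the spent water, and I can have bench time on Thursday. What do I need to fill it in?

The ratio catches my eye, at just one part ethyl acetate to five parts acidic P. putida supernatant. That extraction strips the water almost completely, but an interphase forms between the liquids, and something like a third to three quarters of the product fails to turn up in the clear solvent. The spreadsheet would count all of that as harvested. My solvent use per gram could then be as much as four times the figure I reported.

So the denominator has to be grams measured in the extract. On Thursday I will set aside some cell-free feed and bring a known volume of the rest to pH 3. That gives a smaller interphase than pH 1, 6 or 8, although I should still expect a third or more to go missing. I will add the solvent, shake at 250 rpm for 30 minutes at room temperature, and spin. Then I will draw off the clear solvent and save the interphase in its own tube.

I need the actual volumes of both final phases. A good deal of ethyl acetate dissolves in water, so I cannot enter the amount I poured in as the extract volume. The feed, spent water and extract all go on the HPLC, and concentration times volume gives each mass. Recovery is extract mass over feed mass. I will do this however tidy the boundary looks.

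To find any shortfall, I can extract the interphase with acetonitrile and assay that too. If the three fractions still do not add up to the feed, I will recheck volumes and calibration. Product in the interphase would make re-extraction or extra solvent worth trying, but neither is established, so I will take no credit for them in the assessment.

The number I submit will be litres of ethyl acetate added divided by grams of rhamnolipid in the clear solvent.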